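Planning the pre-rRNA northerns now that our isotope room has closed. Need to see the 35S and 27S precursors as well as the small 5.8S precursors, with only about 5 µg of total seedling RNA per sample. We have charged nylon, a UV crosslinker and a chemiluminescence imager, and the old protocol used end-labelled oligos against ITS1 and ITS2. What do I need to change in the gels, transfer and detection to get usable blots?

I'd keep your oligo sequences, order them DIG-labelled, and split each sample between two gels.

1. For 35S and 27S, run 3 µg on 1.2% agarose with formaldehyde. Transfer to charged nylon by capillary blotting overnight in 10× or 20× SSC.
2. For 5.8S precursors, run 2 µg on 6 to 8% polyacrylamide with 7 M urea. Electroblot in cold 0.5× TBE at about 30 V for an hour.
3. Crosslink at 120 mJ/cm², check loading with methylene blue, and destain.
4. Prehybridise for an hour, then hybridise overnight with 5 to 10 nM probe in DIG Easy Hyb at 37 to 42°C. For 3′-extended 5.8S, the ITS2 probe must sit immediately downstream of 5.8S.
5. Wash twice for 15 minutes in 2× SSC with 0.1% SDS at the same temperature, dropping to 0.5× SSC if mature rRNAs cross-hybridise.
6. Block, add anti-DIG alkaline phosphatase at 1:10,000 for 30 minutes, wash, equilibrate at pH 9.5 and add CDP-Star. Image for 1 to 30 minutes, keeping the membrane damp so it can be stripped.

Pilot this on spare RNA, because 35S will be faint. If it's missing, pool several oligos or use a DIG-labelled spacer riboprobe at 68°C. Biotinylated oligos with streptavidin-HRP are a cheaper option for abundant precursors.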